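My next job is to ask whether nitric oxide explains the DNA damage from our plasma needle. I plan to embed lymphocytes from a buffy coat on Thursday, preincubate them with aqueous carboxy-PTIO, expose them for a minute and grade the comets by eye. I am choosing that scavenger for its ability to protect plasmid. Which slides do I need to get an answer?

A hurried reading would take high scores with scavenger to mean that nitric oxide is irrelevant. Yet carboxy-PTIO applied in distilled water can itself leave embedded lymphocytes around 60% damaged, with little change after plasma. Since the outcome differs from lab to lab, I will check ours. Alongside the exposed slides, I need unexposed buffer, vehicle and scavenger slides, all handled alike, plus a positive control. If raw scavenger-only scores stay at background, I will assess protection normally. Without that clean control, I will call nitric oxide's cellular role undetermined.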